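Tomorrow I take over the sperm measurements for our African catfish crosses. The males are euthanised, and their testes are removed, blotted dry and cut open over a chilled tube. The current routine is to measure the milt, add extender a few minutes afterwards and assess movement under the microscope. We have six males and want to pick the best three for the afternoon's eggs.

A brief wait before dilution harms fish sperm chiefly when urine or water has already begun activating them. That is why stripped sole milt, which nearly always carries urine, should go straight into extender. Our milt comes from excised, blotted testes and never passes the urinary opening, so that cause is absent. I will collect it dry, keep it cold, measure it and dilute as usual. Then I will rank the males by motility, read at the same interval after activation.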